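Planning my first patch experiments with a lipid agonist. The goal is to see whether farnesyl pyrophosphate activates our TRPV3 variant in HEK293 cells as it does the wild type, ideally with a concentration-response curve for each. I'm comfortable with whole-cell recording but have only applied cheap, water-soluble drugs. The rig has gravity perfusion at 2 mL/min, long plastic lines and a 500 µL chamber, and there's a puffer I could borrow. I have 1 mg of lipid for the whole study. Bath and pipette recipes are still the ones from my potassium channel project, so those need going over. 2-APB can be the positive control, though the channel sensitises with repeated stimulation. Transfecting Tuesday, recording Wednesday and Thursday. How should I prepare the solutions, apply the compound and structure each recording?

Borrow the puffer, which saves lipid and avoids losses in the tubing, and test one concentration per cell so that sensitisation doesn't distort your curves.

- For the bath, use (in mM) 140 NaCl, 5 KCl, 10 HEPES, 10 glucose and 1 EGTA, pH 7.4. Divalents inhibit TRPV3 and can precipitate FPP, so seal in normal saline, then switch.
- For the pipette, use 140 CsCl, 5 EGTA and 10 HEPES, pH 7.2. Omit ATP, which dampens TRPV3.
- Your milligram is about 2.3 µmol. Store aliquots at −20 °C in 70:30 methanol and 10 mM ammonium hydroxide. Dilute freshly in glass, starting with half-log steps from 10 nM to 10 µM at constant vehicle.

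Hold at −60 mV and ramp from −100 to +100 mV every two seconds at a steady temperature. Record a minute of baseline, puff for 30 to 60 seconds from about 50 µm, then wash. Apply 300 µM 2-APB last, and change coverslips afterwards. Keep the puffer distant during baseline because tips leak.

On Wednesday, establish the wild-type response at 1 µM alongside vehicle and mock-transfected controls. If only 2-APB works, try 32 °C. Then interleave genotypes, aiming for five cells per concentration, which will probably take further transfections. Report pA/pF as well as the fraction of the 2-APB response, since your variant could alter that too.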